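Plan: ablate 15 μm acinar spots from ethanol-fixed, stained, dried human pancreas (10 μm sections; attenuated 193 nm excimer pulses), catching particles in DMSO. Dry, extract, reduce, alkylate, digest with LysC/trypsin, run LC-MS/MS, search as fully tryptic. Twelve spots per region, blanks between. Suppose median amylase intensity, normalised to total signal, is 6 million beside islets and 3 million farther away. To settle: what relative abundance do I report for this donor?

The comparison is of the same protein in two regions of one donor, processed identically. Normalising to total signal adjusts for differences in how much material each spot delivers, so the values describe amylase's share of the measured protein signal.

Peptide bonds absorb at 193 nm, so some backbones could break at nonspecific sites, and a fully tryptic search would miss peptides spanning those breaks. Could that create a twofold difference? Amylase would have to survive about twice as well, relative to other proteins, beside islets as farther away. Both sets of spots are acinar tissue with the same fixation, staining, thickness and laser settings, so there is no reason to expect that. A break also removes only the tryptic peptide containing it, leaving the rest of the protein measurable. Any such loss should affect both regions by a similar fraction and cancel in the ratio.

The ratio of medians is 6 million / 3 million = 2.0, or a log2 fold change of 1. The twelve spots per region describe variation within this pancreas, so their spread goes alongside the medians, and the biological sample size is one donor.

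For this donor, report that normalised amylase abundance is about twofold higher in acinar tissue beside islets than in acinar tissue farther away.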